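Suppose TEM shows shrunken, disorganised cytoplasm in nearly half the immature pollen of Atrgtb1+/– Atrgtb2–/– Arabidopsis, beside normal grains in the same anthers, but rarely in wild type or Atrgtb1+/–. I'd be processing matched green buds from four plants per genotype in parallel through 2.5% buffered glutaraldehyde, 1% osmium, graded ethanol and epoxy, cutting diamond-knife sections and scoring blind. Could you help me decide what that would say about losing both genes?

It would indicate that pollen needs at least one functional RGTB gene to develop normally, with the defect depending on the grain's own genotype. In Atrgtb1+/– Atrgtb2–/– plants, every grain lacks RGTB2 and half also lack RGTB1, which matches your nearly 50% abnormal pollen. The normal neighbours suggest that losing RGTB2 alone is tolerated, and the Atrgtb1+/– plants show the same for RGTB1. A defect in the parent's tapetum would tend to affect grains regardless of which allele they inherited.

Fixation and dehydration can shrink pollen, but to explain this they would have to damage half the grains in one genotype while sparing their immediate neighbours and both controls processed in parallel. With matched buds, four plants each and blind scoring, that is not a credible explanation.

You could reasonably conclude that the two Rab geranylgeranyltransferase β subunits act redundantly in the male gametophyte, and that losing both disrupts cytoplasmic organisation before maturity. This predicts little or no transmission of Atrgtb1 through these plants' pollen.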